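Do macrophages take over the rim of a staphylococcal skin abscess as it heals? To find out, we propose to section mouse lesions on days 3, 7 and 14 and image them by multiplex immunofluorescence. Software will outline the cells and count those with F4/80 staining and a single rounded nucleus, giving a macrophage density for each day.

Start with what the software records: any cell that passes its brightness and shape thresholds. If N cells pass and a fraction f of them are Ly6G+, the Ly6G- count is

M = N × (1 − f).

N approximates M only when f is small. If f grows over time, N can climb while M stays level.

Can marker, shape and timing guarantee a small f? They fail to in mouse ears infected with at least one strain of vaccinia. There, Ly6G+ cells stain for F4/80 and CD68 on day 5, look predominantly mononuclear when enriched, and accumulate later than monocytes. For a bacterial abscess, that is grounds to measure f rather than assume its value.

Add Ly6G (1A8) and Ly6C channels, and set thresholds with control sections. For each day, calculate f as Ly6G+ accepted cells divided by all accepted cells. Inspect crowded areas, where a neighbour's signal can be misassigned, and exclude the necrotic core.

If f stays small, we will report N. Otherwise, we will map F4/80+Ly6G- and F4/80+Ly6G+ cells separately across the whole series.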